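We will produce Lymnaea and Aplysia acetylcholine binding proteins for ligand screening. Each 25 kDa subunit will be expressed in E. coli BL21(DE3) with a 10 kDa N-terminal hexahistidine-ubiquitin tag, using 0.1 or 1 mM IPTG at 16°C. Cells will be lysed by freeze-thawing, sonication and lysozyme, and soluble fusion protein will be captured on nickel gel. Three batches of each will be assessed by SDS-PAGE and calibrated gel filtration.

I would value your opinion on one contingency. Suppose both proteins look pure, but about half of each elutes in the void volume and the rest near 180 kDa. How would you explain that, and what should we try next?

Both proteins normally form pentamers. Each tagged subunit is about 35 kDa, so five come to about 175 kDa, which matches the 180 kDa peak well within the accuracy of gel filtration. The void material is much larger and, if it gives the same SDS-PAGE band, is most likely soluble aggregate of the same fusion. Nickel capture and denaturing gels would not distinguish the two forms.

Partial misfolding is a reasonable explanation for both proteins behaving alike. They are normally secreted and contain disulfides, which form poorly in the reducing cytoplasm of BL21(DE3), and ubiquitin can keep imperfectly folded chains in solution. Freeze-thawing and sonication may add to the aggregation.

The main question for screening is whether the smaller species is stable and functional. Collect it and rerun it after storage at the working concentration. If it stays a single peak, the aggregate can simply be discarded. If the void peak returns, adjust salt, pH, glycerol and protein concentration. Size alone does not establish a working binding site, so measure the affinity and site number with a known ligand such as epibatidine.

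I would interpret the result as roughly half assembled pentamer and half aggregate. Add preparative gel filtration and take the 180 kDa fraction into screening once binding is confirmed. If the yield is too low, favour 0.1 mM IPTG and gentler lysis, then try a disulfide-forming strain such as SHuffle or periplasmic expression.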